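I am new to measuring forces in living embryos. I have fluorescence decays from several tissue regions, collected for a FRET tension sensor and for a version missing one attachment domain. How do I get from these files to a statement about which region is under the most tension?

These decays arise from donor emission, which tension prolongs, mixed with fast tissue autofluorescence. Averaging them understates the lifetime, so estimate the fast lifetime from the whole field, fix it in local fits, and report the slower component.

Next, verify your baseline. Truncated constructs generally read shorter than sensors, although limited evidence from mouse nuclear envelopes shows this can reverse. Compare means, require matching localisation and a regionally steady control, and include donor-only as zero FRET. Confirm that relaxing actomyosin shortens the sensor's lifetime. Then compare regions within that sensor, using embryos as replicates.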